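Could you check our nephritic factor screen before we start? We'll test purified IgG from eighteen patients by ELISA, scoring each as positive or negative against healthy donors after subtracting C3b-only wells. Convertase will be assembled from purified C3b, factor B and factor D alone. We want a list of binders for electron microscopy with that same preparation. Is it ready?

A yes/no binding score can mislead when it is used to claim that some added component has no effect, since a weakened signal may still pass. With nephritic factors, antibodies whose activity is suppressed by properdin often remain positive when a little is added, and get mistaken for properdin-independent ones.

That error needs properdin in the wells and a conclusion about its influence. You have neither, and your microscopy preparation lacks it too. An antibody that properdin would inhibit is a perfectly valid binder for your purpose.

Run the screen as written. Subtract each sample's C3b-only signal, apply your donor cutoff, and take the positives forward as convertase-binding IgG.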